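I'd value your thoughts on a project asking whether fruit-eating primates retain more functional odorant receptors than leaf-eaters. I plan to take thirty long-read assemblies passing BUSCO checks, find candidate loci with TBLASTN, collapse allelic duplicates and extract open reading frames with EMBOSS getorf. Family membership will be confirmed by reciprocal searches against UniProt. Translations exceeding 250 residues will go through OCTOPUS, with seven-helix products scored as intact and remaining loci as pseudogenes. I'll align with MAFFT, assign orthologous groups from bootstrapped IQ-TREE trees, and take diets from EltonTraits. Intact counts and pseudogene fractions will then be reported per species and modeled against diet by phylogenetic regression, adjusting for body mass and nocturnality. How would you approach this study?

The quantity everything rests on is the intact count, so I want to trace how a locus could end up in the wrong column. Uncollapsed haplotypes could inflate counts, and other GPCRs could slip in through TBLASTN, but collapsing alleles and searching reciprocally address both. Long-read indel errors can imitate frameshifts, although an assembly badly affected should also lose BUSCO completeness, which makes that a smaller concern.

The helix rule troubles me more. OCTOPUS responds to how much a stretch of sequence resembles a membrane-spanning segment, whereas pseudogenes are recognized by lesions such as premature stops, frameshifts and deletions. Odorant receptors have some fairly polar helices, notably the seventh, that are stabilized by packing against their neighbors. A predictor can miss or merge these, so a working receptor may come back with six helices and be called a pseudogene. Published results on such miscounts vary, with predictors doing well on some GPCR sets and poorly on others. Reciprocal searches would not catch this, because they establish only family membership.

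If a species had lost no receptors at all, I would still expect this pipeline to report pseudogenes. Would that error cancel across species? I doubt it, because related receptors share hydrophobicity patterns and subfamilies expand unevenly among lineages. Miscalls could therefore cluster, creating or concealing a dietary association, and phylogenetic regression cannot repair the labels.

I would keep the study but change the definition of intact. Using your MAFFT alignments with known functional receptors included, I would require a complete start-to-stop coding sequence without frameshifts, premature stops or substantial deletions in conserved regions, leaving OCTOPUS as annotation only. I am fairly confident that the seven-helix requirement risks a substantial undercount, though much less sure which way it would move the diet effect.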